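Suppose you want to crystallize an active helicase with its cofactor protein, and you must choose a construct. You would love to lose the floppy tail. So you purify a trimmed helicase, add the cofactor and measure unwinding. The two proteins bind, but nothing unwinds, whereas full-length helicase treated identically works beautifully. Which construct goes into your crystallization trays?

You can't choose yet. First co-express the trimmed helicase with its cofactor. The cofactor may be a chaperone that the short form needs from birth, and adding it later can give binding without activity. Your full-length control can't reveal that, because its tail may help it recover. So purify both versions as co-expressed complexes, remove aggregates, and compare rates at equal enzyme with saturating cofactor. We don't know how common rescue is, but if the trimmed complex unwinds well, put that preparation in your trays.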